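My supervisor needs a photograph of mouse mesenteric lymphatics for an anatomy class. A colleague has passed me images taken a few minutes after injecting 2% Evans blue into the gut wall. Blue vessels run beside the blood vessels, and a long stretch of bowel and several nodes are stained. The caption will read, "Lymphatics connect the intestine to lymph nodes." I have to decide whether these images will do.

Pictures like these arise because Evans blue enters lymphatics readily and spreads along the gut and node chain. That causes trouble when someone needs to match a short segment to its own node. For that job I would use 10 µl of subserosal Chinese calligraphy ink, which stays local and drains in seconds, whereas India ink and graphite just sit there. But our caption assigns no segment to any node. It only needs visible vessels, which blue dye shows well. I'll pick the sharpest frame, add a scale bar and send it.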